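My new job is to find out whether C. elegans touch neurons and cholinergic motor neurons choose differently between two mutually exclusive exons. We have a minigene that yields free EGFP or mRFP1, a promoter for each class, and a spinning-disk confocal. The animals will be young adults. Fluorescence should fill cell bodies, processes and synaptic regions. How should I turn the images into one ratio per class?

One ratio per class assumes that each cell has a single value to give. But these cells are long and differently shaped, so a mask around everything bright would take different proportions of each region from each class. If a signal varies along a cell, such an average reflects anatomy as well as the thing I want.

I can't assume that free fluorophores even out. In fly larvae, motor terminals show a stronger bias toward the dominant member of a mutually exclusive pair than the somata do, for unknown reasons. That is known for just one gene and may not apply to worms. If it does, whichever class contributes more synaptic signal would seem to prefer the dominant exon more, even with identical splicing.

I'll therefore outline cell bodies and synaptic regions separately, and compare classes only within one kind of region, using fixed settings. I also need a second strain per class with the fluorophores swapped. With exon B in red, red/green gives R1; with B in green, green/red gives R2. Each region then gets its own molar B:A ratio, sqrt(R1 × R2).

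Finally, I'll calculate log2 of synaptic B/A over somatic B/A for each construct, counting worms as replicates and allowing either direction. Matching signs would point to the exon, and opposite signs to the color.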